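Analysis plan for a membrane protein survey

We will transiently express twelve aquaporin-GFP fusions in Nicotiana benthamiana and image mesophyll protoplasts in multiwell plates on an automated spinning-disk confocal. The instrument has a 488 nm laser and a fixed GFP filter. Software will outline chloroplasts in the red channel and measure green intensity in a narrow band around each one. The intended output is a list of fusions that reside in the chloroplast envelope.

A bright band alone will not count as a hit. In this cell type, chloroplast autofluorescence can create a green rim on a confocal at standard GFP settings. Software that rewards ring shape would accept it, so we will measure that background on the spinning disk.

Controls. Every plate will contain GFP-free protoplasts from leaves infiltrated with the same Agrobacterium strain at the same density. Timing and isolation will match, since stress can affect autofluorescence. This comparison governs all later decisions.

Acquisition. Exposure, laser power, camera settings and segmentation will be identical across wells. We will sample many cells from two preparations. We will not subtract a scaled red image, because chlorophyll has not been shown to be the source.

Primary comparison. We will average band intensity within each cell and compare each fusion's distribution with the controls, separately for each preparation. Fusions will advance when control rims are absent or far dimmer in both. The controls quantify background and will not be used to infer its chemistry.

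Doubtful rims. Fusions that overlap the controls will go to a lifetime microscope. Using Leica's FAST FLIM, we will acquire 10 line accumulations through a ×40 water objective (NA 1.1), exciting at 473 nm and collecting 493–550 nm. GFP-labeled plasma membrane will supply the reference lifetime. Rims containing that component will advance. The rest will be recorded as having no detectable envelope GFP, without excluding trace quantities.

Position. Advancing fusions will be imaged with markers for the envelope, cytosol and neighboring membranes, since the measurement band can include all three.

Reporting. A fusion will enter the envelope list only if it passes the brightness or lifetime test and its signal lies on the envelope. Every other fusion will be listed under its unambiguous location only.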